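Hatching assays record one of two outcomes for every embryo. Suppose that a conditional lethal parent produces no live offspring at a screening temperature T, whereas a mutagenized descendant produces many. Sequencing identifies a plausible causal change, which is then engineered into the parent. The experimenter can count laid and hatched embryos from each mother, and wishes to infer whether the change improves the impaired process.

Find where the parent begins to survive by cooling from T in 0.5°C steps, and test the engineered strain there too. A simple additive model shows why.

Let embryos hatch when function exceeds a level L. The parent supplies f(T), the candidate adds c, and background variants add b. Selection guarantees only that

f(T) + c + b > L.

Engineering omits b, and f(T) + c may lie below L even when c is positive. Parent and engineered strain then both score nearly zero. Cooling raises f until adding c carries many embryos across L. With much more cooling, the parent also thrives and the contrast disappears. The model does not predict this window's position or width, so measure it.

Fix the steps from T to the parental threshold beforehand. At each, run parent, descendant and independent engineered lines under identical shifts, and compare hatched/laid per mother. Rescue only below T demonstrates partial suppression, and better survival in the descendant suggests that b is positive. Abandon the candidate only if rescue fails even near the threshold and reverting it in the descendant has no effect.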